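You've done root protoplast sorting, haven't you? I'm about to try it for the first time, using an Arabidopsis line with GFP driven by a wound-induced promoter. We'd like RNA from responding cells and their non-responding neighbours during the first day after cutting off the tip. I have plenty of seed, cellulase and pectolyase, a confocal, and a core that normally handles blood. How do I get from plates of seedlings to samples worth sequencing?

I haven't sorted anything myself, but the standard approach is to dissect the stumps, digest briefly and sort straight into lysis buffer. Digestion itself triggers wound genes, so keep it short and process uncut roots alongside every batch.

First, use the confocal to map when and where GFP appears. Try 3, 6, 12 and 24 hours, then pick two or three times. GFP lags transcription, so early negatives may already be responding.

Grow seedlings in dense rows on nylon mesh for five days. Cut the tips, then harvest only the last 0.5 mm or so of stump, so that the negatives really are neighbours. Start with several hundred roots per sample.

Digest for about an hour at room temperature with gentle shaking in 1.5% cellulase, 0.1% pectolyase, 0.4 M mannitol, 20 mM MES at pH 5.7, 20 mM KCl, 10 mM CaCl2 and 0.1% BSA. Filter through 40 µm mesh, spin at 200 g for five minutes, and resuspend in cold buffer without enzymes using wide-bore tips. If yield is poor, slice the tissue more finely before digesting longer.

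Ask the core for a 100 µm nozzle at 20 psi or less, and warn them that protoplasts are larger and more fragile than blood cells. PBS sheath is fine. Bring cut wild-type roots for gating, exclude dead cells with DAPI, and plot GFP against a neighbouring channel, since wounded tissue autofluoresces. Collect matched numbers of positives and negatives, ideally 1,000 to 5,000, into RLT with mercaptoethanol, keeping at least 3.5 volumes per volume sorted. Freeze promptly, then use a micro column and a low-input library kit.

Do one rehearsal to check yield, RNA quality and GFP transcript enrichment by qPCR. Measure the native wound gene too. If it's much higher in the negatives than in protoplasts from uncut roots, try a later time or treat that fraction as mixed. Then collect three or four independent replicates, staggering the cuts so that harvests fall at the same time of day. If the responding cells won't release, sorting nuclei is a good fallback, though it needs a nuclear-retained reporter.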